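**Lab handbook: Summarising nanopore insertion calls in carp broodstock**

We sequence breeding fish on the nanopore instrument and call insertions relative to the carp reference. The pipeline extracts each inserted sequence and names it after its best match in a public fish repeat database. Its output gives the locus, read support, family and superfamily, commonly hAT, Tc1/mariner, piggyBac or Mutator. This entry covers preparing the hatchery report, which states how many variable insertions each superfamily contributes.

Most people start by demanding more supporting reads and higher identity, then total the superfamily column. That improves confidence that an insertion exists, but its name is still borrowed from the database. One misfiled entry misnames every call assigned to it, potentially the entire Mutator category in a fish.

1. Collect the database consensus for every family called. The name originates there, and read errors can disrupt coding frames in individual insertions.
2. Translate six frames and profile-align candidate proteins to trusted transposase catalytic domains. This is the deciding step, so inspect the DDE triad and its conserved surroundings yourself. Include competing superfamilies, and remove the tested entries to prevent self-confirmation.
3. Put uncertain but alignable proteins in a maximum-likelihood tree, because Mutator, hAT and P are related.
4. Accept transposase-free families only when their ends and target site duplications connect them to an accepted family. Duplication length alone overlaps between superfamilies.
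5. Run known divergent elements, kept out of the references, through these steps to reveal excessive strictness.
6. Total the accepted families and show other calls separately. Where all fail, enter "none confirmed" and note the raw figure, since degraded true members can fail too.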